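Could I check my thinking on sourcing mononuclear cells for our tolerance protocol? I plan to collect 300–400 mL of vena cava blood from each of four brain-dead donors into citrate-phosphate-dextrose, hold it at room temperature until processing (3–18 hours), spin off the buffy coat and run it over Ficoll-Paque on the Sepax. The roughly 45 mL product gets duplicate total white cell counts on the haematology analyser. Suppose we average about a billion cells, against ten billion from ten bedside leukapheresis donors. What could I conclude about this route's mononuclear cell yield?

You could conclude that this route yields far fewer cells than leukapheresis, but a billion is only an upper limit on its mononuclear yield. Your count includes granulocytes, so could enough get through to matter? I think so. Brain-dead donors commonly have high neutrophils and low lymphocytes, so your bag might hold roughly four billion granulocytes and only half a billion mononuclear cells. Over hours of storage, granulocytes lose density and increasingly stay at the Ficoll interface. Even 10% carryover would supply about 40% of your count, whereas leukapheresis products are usually mostly mononuclear. I'd run a CD45/CD14/CD15 flow differential on both products, compare viable mononuclear counts, and process early.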